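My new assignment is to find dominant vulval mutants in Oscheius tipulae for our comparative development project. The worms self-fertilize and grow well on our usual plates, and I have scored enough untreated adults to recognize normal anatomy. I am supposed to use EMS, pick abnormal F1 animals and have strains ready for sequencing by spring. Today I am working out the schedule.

What I owe the project is inherited alleles, so I need to think about when they form. An ethylated base can survive several replications before causing a mutation. If I dose nearly mature parents, the change could appear partway through F1 development, reaching the vulva but missing the germ cells. I would pick a convincing animal and get nothing from it.

I will dose around L2 instead, leaving plenty of parental germline divisions for fixation. Floods of identical siblings should be uncommon, because late fixation keeps clones small.

I cannot borrow C. elegans timings. I will synchronize hatchlings, watch for the quiet spell of the first molt, and treat once feeding resumes. Parents will go onto many plates, which I will search until laying ends. I will single several candidates wherever possible, count each plate once, and look for the defect in every F2 brood.

The stage advice has only modest support, from another species. I will track transmitting candidates over fertile candidates and move treatment earlier if that ratio disappoints.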